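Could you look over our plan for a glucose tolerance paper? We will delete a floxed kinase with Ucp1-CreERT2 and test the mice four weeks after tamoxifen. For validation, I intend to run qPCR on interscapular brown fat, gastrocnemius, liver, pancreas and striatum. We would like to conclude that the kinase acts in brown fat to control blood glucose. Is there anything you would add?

Yes, add an Ai9 cross, induced like your experimental mice. Examine a wide range of organs and list all labelled sites in the paper. Include the choroid plexus: this driver can produce sparse reporter recombination there, and your striatum sample won't test it. That signal doesn't establish loss of your kinase, so assay choroid plexus DNA for the recombined allele, using treated Cre-negative littermates as controls. If the PCR is negative, report no detectable deletion alongside the reporter signal. If deletion appears and could affect glucose, seek confirmation with another driver.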